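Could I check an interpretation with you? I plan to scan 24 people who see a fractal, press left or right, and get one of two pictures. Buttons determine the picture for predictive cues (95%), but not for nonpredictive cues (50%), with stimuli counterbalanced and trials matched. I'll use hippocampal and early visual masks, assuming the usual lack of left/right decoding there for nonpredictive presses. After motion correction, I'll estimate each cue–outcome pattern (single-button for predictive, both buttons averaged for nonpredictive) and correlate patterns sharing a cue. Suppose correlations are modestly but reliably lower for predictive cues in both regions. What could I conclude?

What catches my eye first is the asymmetry in button presses. For predictive cues, I'd be correlating a left-press pattern with a right-press pattern, whereas both nonpredictive patterns contain both presses. Any signal specific to the button would therefore lower only the predictive correlation.

To explain the result, though, that signal would have to be present in these masks. In motor cortex it would be a serious problem. Here, the nonpredictive trials provide the relevant check, since they separate button from picture, and left and right aren't decodable. A null decoding result doesn't prove zero signal, but a movement pattern strong enough to shift correlations reliably in both regions should generally be detectable in the same data. I think this explanation is unlikely.

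I also wonder whether averaging makes the nonpredictive patterns less noisy and hence more correlated. That would require more trials behind each estimate. With trials matched per pattern, averaging two half-sized sets gives essentially the same precision as one full set. Counterbalancing likewise takes care of differences between the pictures themselves.

I would conclude that, when actions predict outcomes, the two transitions sharing a cue are represented more distinctly in both hippocampus and early visual cortex. That is a modest effect consistent with learned action-based prediction, and button averaging is unlikely to account for it. I would report the left/right decoding alongside it, without claiming that the hippocampus drives the visual effect, since these correlations don't test that.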